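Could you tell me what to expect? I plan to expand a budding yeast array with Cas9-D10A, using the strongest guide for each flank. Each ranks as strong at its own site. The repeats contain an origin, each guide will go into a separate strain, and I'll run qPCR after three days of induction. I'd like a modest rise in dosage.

Choosing maximum strength twice caught my eye, because a process driven too hard can yield less. With arrays, strong nicks on both flanks can give less than their summed gains, or no expansion, possibly because simultaneous breaks hinder repair. People therefore pair a strong nick with a weaker one. But that interference needs both nicks in the same cell, and your guides will never share a cell.

Expect ordinary single-nick expansion in each strain, which may well suffice for a modest increase. A strong guide can add around half a copy per generation, though the rate depends on the array. Keep both guides as chosen, induce three cultures per strain alongside a no-guide control, and divide the copies gained by the generations elapsed.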